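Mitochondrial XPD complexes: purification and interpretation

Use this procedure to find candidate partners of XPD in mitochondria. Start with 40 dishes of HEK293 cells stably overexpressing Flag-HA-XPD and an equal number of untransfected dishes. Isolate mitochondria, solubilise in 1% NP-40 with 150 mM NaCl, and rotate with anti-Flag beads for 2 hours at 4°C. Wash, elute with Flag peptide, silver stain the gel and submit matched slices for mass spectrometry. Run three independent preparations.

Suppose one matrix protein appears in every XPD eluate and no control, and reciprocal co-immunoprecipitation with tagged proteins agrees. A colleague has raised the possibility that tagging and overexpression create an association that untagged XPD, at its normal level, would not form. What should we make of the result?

I start with what the controls establish. Absence from three untransfected preparations argues well against the protein simply sticking to the beads or antibody, and peptide elution adds selectivity. The reciprocal pull-down supports an association that depends on XPD.

The colleague's concern is fair, since both experiments use tagged, overexpressed protein. Excess bait can populate weak interactions, and XPD made in excess of its usual partners may misfold. For this to explain the whole result, though, the association would have to be essentially absent at normal abundance. Flag and HA are small tags, and overexpression often just makes an existing interaction easier to recover. I would worry considerably more if the hit were HSP60, mitochondrial HSP70 or a quality-control protease, which recognise poorly folded proteins. Nothing given points that way, so I see a limit on the claim without a positive reason to reject the hit.

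I also wonder whether the two proteins met only after solubilisation, with XPD carried on the outside of the mitochondria or in contaminating material. That requires binding to form in the lysate and survive washing, which is possible over two hours. It matters for claiming a complex inside the matrix, but much less for a screen intended to nominate partners.

I would therefore accept the protein as a good candidate partner that reproducibly associates with tagged XPD, directly or indirectly. That is what this procedure was meant to deliver. Whether it also associates at native levels needs one further experiment: immunoprecipitate endogenous XPD from untransfected cells' mitochondria, with IgG and XPD-depleted controls, and blot for the endogenous partner. I would treat the intact mitochondria with protease first to remove external XPD, and include nuclease in the lysate to exclude nucleic acid bridging. A positive result would answer the colleague and justify functional work.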